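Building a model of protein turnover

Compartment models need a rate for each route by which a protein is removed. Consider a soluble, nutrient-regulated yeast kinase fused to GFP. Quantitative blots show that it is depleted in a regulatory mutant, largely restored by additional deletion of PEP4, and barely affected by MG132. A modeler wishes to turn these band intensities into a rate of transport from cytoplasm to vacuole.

Before fitting that rate, establish that transport occurs. Assigning all Pep4-dependent loss to the vacuole assumes that the deletion leaves other rates unchanged. Yet it may disturb nutrient signaling and so slow degradation elsewhere. This mechanism remains a hypothesis, but if it applies, the model could show a large flux where none exists.

The decisive evidence is location. Measure vacuolar and cytoplasmic fluorescence in CMAC-stained wild-type, mutant, pep4Δ and double-mutant cells. Transported kinase should collect in protease-deficient vacuoles. With Pep4 present, it should leave luminal fluorescence and a GFP remnant of roughly 27 kDa. The ratio of remnant to remnant plus intact fusion should be elevated in the mutant and reduced without Pep4. Also compare migration before and after phosphatase treatment, since a less phosphorylated rescued kinase suggests that the trigger for degradation has changed.

Include a transport term when vacuolar accumulation and Pep4-dependent cleavage are both present, and estimate it from time courses. If the restored kinase is cytoplasmic, use a Pep4-dependent loss term with no assigned compartment.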